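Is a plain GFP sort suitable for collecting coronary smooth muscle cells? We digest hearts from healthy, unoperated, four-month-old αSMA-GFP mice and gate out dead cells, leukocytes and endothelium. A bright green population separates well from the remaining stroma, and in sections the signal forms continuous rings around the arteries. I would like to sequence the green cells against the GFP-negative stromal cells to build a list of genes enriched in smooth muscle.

Yes, go ahead and sort the live cells on GFP.

The time to distrust a negative gate with this reporter is when αSMA is just switching on. A few days after an infarct, for example, many fibroblasts already contain the protein but show no GFP, probably because the reporter takes longer to become detectable. The dark fraction then contains many of the very cells it was meant to exclude, and you would need an antibody sort or a validated later harvest.

Your mice are healthy, unoperated adults. Their arterial smooth muscle has expressed αSMA for months, and there is no wave of newly activated cells for the reporter to catch up with. You therefore have no timing reason to fix the cells or move the harvest.

Set the GFP threshold with a nontransgenic heart digested in the same way, exclude doublets, and collect both fractions from each mouse. Confirm Acta2 enrichment as part of ordinary quality control, then analyze the samples as pairs. Some pericytes also express αSMA, so bear them in mind when annotating your list.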